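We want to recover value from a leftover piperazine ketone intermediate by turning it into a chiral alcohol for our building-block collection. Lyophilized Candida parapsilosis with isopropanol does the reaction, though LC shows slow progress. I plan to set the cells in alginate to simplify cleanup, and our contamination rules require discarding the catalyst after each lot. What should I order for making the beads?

Order zinc chloride, plus calcium chloride for a control. Hardening this yeast's beads with customary calcium can leave considerably more slow ketone unconverted than hardening them with zinc, even when the substrate carries amines. Calcium earns its place through durability over many cycles, which your rules make irrelevant. Form beads in each salt at 2% w/v, chilled, allow the full 12 hours to cure, and rinse three times in 50 mM Tris at pH 7.5. Few substrates support this preference, so compare day-long time courses and enantiomeric excess on yours.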